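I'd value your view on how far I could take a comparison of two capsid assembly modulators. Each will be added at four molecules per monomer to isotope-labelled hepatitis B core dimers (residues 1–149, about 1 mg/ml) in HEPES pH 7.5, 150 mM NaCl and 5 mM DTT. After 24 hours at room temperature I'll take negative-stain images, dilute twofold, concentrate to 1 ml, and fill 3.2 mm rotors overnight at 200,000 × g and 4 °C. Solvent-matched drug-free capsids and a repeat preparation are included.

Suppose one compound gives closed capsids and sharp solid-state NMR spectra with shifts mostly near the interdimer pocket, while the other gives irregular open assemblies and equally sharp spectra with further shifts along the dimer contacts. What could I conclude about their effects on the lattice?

Chemical shifts report the local environment of each nucleus, while linewidths reflect how uniform that environment is. An irregular sheet or tube can therefore give sharp spectra if its subunits repeat the same contacts. Disordered aggregate would give broad lines, and unassembled dimers would sediment much less efficiently.

A bound aromatic compound can shift nearby resonances without moving the protein, so changes at the pocket chiefly indicate binding. These direct effects fade within roughly a nanometre and would poorly explain shifts extending along the contacts. Unequal occupancy is also unlikely to explain the contrast, since roughly 240 µM compound faces 60 µM monomer, and partial binding would tend to split or broaden peaks.

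Sedimentation follows imaging and could alter open assemblies. However, hydrated packing mainly touches outer surfaces, and would hardly create a uniform, reproducible change at the dimer contacts. Imaging resuspended sediment would check this.

The supported conclusion is that the first compound binds while largely preserving the closed lattice, whereas the second changes interdimer contacts to give a locally well-ordered lattice that fails to close normally. Altered curvature is a reasonable interpretation, but the shifts alone do not establish contact angles, long-range order, assembly kinetics or antiviral potency.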